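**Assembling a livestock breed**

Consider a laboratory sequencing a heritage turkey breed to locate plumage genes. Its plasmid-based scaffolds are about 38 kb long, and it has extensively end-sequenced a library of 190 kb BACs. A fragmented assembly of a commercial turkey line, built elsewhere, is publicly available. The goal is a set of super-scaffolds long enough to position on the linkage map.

The commercial draft should be used before the BACs. Clones spanning five scaffolds leave local order unresolved even at high density, yielding intermeshed chains and an oversized genome. The draft, being broken in mostly different places, reveals which scaffolds are neighbors.

After confirming collinearity with the linkage map, align the assemblies and connect heritage scaffolds that anchor uniquely and in succession on one commercial scaffold. Each connection needs two pieces of evidence. Carry over order and orientation, but never nucleotides. The enlarged scaffolds are then ready for BAC linking.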